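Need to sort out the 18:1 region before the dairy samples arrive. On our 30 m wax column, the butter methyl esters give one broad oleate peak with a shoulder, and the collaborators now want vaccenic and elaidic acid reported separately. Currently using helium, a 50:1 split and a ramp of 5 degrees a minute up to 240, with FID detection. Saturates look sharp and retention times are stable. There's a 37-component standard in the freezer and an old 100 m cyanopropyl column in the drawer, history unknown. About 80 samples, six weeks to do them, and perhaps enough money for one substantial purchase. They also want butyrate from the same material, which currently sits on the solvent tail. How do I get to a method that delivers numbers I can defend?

You need a 100 m highly polar cyanopropyl column, as the wax won't resolve these isomers. Give the old one two days to prove itself, and save your big purchase for a new CP-Sil 88 or SP-2560 if it fails. Check delivery times now.

1. Trim both ends, fit a fresh liner, leak check, purge and condition within its temperature limit. Run the 37-component mix, looking for low bleed, symmetrical peaks and near baseline separation of elaidate and oleate.

2. Buy trans-vaccenic methyl ester, which the usual mix lacks, and a dairy reference material. The real test is butter, where trans-9, trans-10 and trans-11 must be distinguishable. Confirm identities by spiking.

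3. Use base-catalysed methylation, such as methanolic KOH or sodium methoxide with the fat in hexane, then neutralise. Keep vials capped and never evaporate, or you'll lose methyl butyrate. Add triglyceride internal standards beforehand, such as C5 for butyrate and C13 for the rest, allowing for native C13.

4. Start with helium near 1 mL/min and your 50:1 split. Hold at 45°C for 4 minutes, ramp at 13°C/min to 175°C, hold for 27 minutes, then ramp at 4°C/min to 215°C and hold for 35. The cold start should pull butyrate off the solvent tail.

5. If the trans peaks merge, dilute first, then try a separate isothermal run at around 160 to 170°C. If that fails, isolate the trans fraction on silver-ion cartridges or outsource that measurement.

6. Measure response factors, especially for butyrate, which responds weakly by FID. Establish recovery and repeatability from six independent preparations, then run a blank and control butter with each batch and duplicate every tenth sample.

Allow two weeks for development and two for samples, leaving two for delivery delays and repeats. Agree beforehand that elaidic acid will be reported as a sum with trans-6 to trans-8 wherever they overlap, since it is the harder number to defend. Vaccenic usually dominates the trans peaks in butter.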